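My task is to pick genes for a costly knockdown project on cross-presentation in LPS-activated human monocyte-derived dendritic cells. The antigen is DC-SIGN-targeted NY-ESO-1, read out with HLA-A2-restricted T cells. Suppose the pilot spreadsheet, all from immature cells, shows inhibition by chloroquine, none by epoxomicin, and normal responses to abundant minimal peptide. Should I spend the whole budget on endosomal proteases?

I should hold the order until we've repeated the pilot with HLA-A2 staining and LPS. An all-endosomal shortlist would rest on two weak inferences.

One is that chloroquine affected only processing. It can also reduce surface MHC-I in these cells without disturbing the peptide control. Support for that is narrow, just HLA-A2 at 25 µM for three hours, and nobody has established that it costs any presentation. Still, comparing HLA-A2 and viability with vehicle at our exposure is far cheaper than the knockdowns.

The other is that epoxomicin would do nothing in activated cells. LPS given with a DC-SIGN-targeted antigen can make its presentation proteasome-dependent. I'll request both drugs, with epoxomicin at 0.25 µM, with and without 100 ng/ml LPS. New sensitivity wouldn't prove export to the cytosol, which is only one possible explanation.

If HLA-A2 declines, I'll start with subsaturating peptide matched to the antigen response. A steady response would favor processing, pending separate confirmation, and a weaker one would leave chloroquine uninformative about route. I'll select genes from inhibition that passes these checks in LPS-treated cells.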